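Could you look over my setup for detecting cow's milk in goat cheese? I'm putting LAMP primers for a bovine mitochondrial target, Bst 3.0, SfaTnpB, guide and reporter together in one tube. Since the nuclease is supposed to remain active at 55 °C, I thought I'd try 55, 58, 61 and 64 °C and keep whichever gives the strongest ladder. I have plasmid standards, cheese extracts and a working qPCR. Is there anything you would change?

Move the whole scan down, and expect to finish near 48 °C for 40 minutes. A nuclease that works alone at 55 °C can give no signal there in the full mixture. Because it cleaves reporters repeatedly, even product invisible on a gel can suffice. Choosing by ladder would push you too hot.

1. Run complete reactions at 42, 44, 46, 48, 50, 52 and 54 °C with about 1,000 copies. Compare reporter fluorescence with matched no-template controls. The lowest two settings are exploratory.
2. Give SfaTnpB a fixed amount of heat-inactivated amplicon alone, with primers, with polymerase and with both.
3. If cleavage drops, try one-third of the primers and about 30% less polymerase and other LAMP reagents. Keep 250 nM nuclease, 750 nM guide and 250 nM reporter.
4. Retest the cooler settings down to a few copies per microlitre. Take the one that consistently detects the least template in 40 minutes with clean controls. Break ties by brightness, and extend the range if an edge wins.
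5. Check cheese extracts and goat and sheep DNA against qPCR. Cooler reactions may misprime, and these starting values rest on limited evidence.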